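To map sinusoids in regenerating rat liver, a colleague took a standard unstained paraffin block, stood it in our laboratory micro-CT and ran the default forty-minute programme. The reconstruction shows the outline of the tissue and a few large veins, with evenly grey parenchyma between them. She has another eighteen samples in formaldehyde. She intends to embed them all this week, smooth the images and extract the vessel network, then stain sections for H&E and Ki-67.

Hold back the eighteen samples. Smoothing cannot recover channels that the scan never distinguished, and a quick run on a whole block says little about what paraffin can deliver.

The priority is a proper pilot. She should punch a narrow core, scan overnight or longer, correct drift and perform phase retrieval. Those last two measures can greatly improve contrast-to-noise. Success differs from lab to lab, especially with liver, so she must check the slices against stained sections of that very core. Traceable sinusoids would justify staying with wax.

Otherwise, I recommend freeze-drying, since replacing wax with air roughly triples the density step at protein boundaries. Acid concentration, timings and scan settings should be worked out on offcuts, using a dryer that can handle ethanol.

She should acidify the fixed tissue with acetic acid, wash it in phosphate-buffered saline and desalt it in ultrapure water. Eosin should be left out because heavy staining restricts later work. Next come ethanol dehydration, snap-freezing and lyophilisation until the weight stops falling. Each piece must then sit rigidly in a closed, dry, thin-walled holder, its pores free of glue and wax.

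For the dry scan, several voxels should span each sinusoid. Voxel size equals effective detector pixel size × R1/(R1 + R2), with R1 the source-to-sample distance and R2 the sample-to-detector distance. Once she can follow sinusoids through the reconstruction, she can rehydrate, embed in paraffin, cut and stain. Vessels will guide alignment, with allowance for distortion during embedding.

The network should remain largely intact, but lengths may drop by a third and volume by about 70%. She should record dimensions before and after drying and search for cracks and ice damage. The method has only limited, mostly qualitative support in human liver, so rat morphology and Ki-67 both need checking against a neighbouring piece processed conventionally.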